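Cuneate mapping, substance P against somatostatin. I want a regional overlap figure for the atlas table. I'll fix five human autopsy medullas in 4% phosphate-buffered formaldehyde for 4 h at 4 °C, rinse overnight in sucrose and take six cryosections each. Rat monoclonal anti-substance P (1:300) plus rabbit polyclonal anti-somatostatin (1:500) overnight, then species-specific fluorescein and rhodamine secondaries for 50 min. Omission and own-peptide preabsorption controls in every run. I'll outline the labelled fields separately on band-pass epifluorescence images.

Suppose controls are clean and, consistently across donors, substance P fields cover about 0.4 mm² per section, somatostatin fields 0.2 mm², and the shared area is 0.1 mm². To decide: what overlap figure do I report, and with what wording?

The combined labelled area is 0.4 + 0.2 − 0.1 = 0.5 mm², so the shared area is 20% of the total, 25% of the substance P field and 50% of the somatostatin field.

Could the shared field be one label appearing in both channels? Species-specific secondaries, band-pass filters and clean controls make that unlikely. General bleed-through or cross-reaction would also tend to reproduce one pattern within the other, whereas each peptide has substantial territory of its own across donors. Separate fibres can intermingle or lie above one another within a section, which would matter if I were claiming that the same terminals contain both peptides. The atlas entry concerns shared territory, and intermingled fibres properly count towards that.

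The regional figure holds, and the table will read: "In the cuneate nucleus, substance P- and somatostatin-immunoreactive fields overlapped by about 0.1 mm² per section, or 20% of their combined area (25% of the substance P field and 50% of the somatostatin field; five donors, six sections each)."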